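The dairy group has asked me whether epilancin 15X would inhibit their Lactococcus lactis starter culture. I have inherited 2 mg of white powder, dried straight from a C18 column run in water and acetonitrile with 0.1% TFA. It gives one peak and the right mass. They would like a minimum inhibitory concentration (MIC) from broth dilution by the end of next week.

Ordinarily I would just add water, but that leaves trifluoroacetate paired with the peptide's basic residues, which can make an epilancin look much weaker even at levels too low to affect bacteria. I could wrongly declare the starter tolerant, and correcting the weight would not prevent that. So I will dissolve the powder in 6 mL of 2 mM HCl, freeze it in liquid nitrogen and lyophilize it overnight, at least three times over. Only then will I dissolve the resulting chloride salt in sterile water, measure its concentration and set up plates.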